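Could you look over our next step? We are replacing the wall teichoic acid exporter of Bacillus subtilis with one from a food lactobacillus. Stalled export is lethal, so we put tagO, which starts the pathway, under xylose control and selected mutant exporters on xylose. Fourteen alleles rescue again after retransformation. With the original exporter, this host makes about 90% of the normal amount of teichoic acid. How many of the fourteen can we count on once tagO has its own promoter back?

The usual forecast is that nearly all will cope with a mere 10% more work. But that gap was measured with the efficient original exporter, and it doesn't tell you the extra burden on a weak mutant. Plan for the possibility that most will fail.

Build a host with native tagO control and an inducible spare of the original exporter. Keeping the spare on, install each of the fourteen at the normal exporter locus. Plate dilutions with and without inducer, and count only alleles that grow uninduced and then survive deletion of the spare while still making polymer.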